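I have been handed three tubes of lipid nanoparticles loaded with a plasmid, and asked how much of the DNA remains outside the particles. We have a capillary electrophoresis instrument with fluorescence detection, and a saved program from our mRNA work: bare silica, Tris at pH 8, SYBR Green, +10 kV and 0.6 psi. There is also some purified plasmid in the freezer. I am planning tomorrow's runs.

The change of cargo matters. That program resolves free mRNA, but free plasmid would travel with the particles, which also stain, and I could mistake one peak for complete encapsulation. I will suppress electroosmotic flow with a dynamic neutral coating and reverse the polarity, starting at −10 kV with 0.6 psi forward. Free DNA should then reach the detector well before the particles. Evidence for this is limited, so I will spike one sample with purified plasmid and check that the early peak grows in proportion.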